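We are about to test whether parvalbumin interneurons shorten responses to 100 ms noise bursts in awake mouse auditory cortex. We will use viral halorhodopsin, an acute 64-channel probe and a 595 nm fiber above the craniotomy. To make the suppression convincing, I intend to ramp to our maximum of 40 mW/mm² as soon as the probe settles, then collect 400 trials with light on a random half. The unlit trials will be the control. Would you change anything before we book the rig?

Your first control trial comes after your strongest light, so you would never see this cortex unexposed. Strong halorhodopsin silencing of interneurons can extinguish sound responses in this preparation and leave a lasting tendency to burst. Your lit and unlit trials would both inherit that state, and bursts would muddle your estimates of response duration.

I cannot say that 40 mW/mm² is harmful. The concern traces to one lab's observation, with no numbers attached, and results differ from lab to lab. With transgenic archaerhodopsin, bright light can raise evoked firing moderately without epileptiform activity, although that does not show that the cortex is unchanged afterward. Brightness and silencing strength are different things, so spend a few minutes measuring what happens in your mice.

1. Once the probe settles, record silence and a reference set of noise bursts with the fiber dark.
2. Replace the ramp with short pulses in silence, beginning very low in every mouse. Stop as soon as spontaneous firing is visibly higher. You may need only 1–3 mW/mm² at the brain surface.
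3. Include experiments where that increase is 25–100%. Treat this as a usable target whose safety you still have to check.
4. Repeat the dark recording, comparing firing rate, burstiness and noise responses with the original.
5. Run the randomized trials. Switch on 500 ms before the noise and off 300 ms after it ends, giving 900 ms of light. Subtract firing measured in the 200 ms before the noise.
6. Repeat the dark recording at the end.

If either comparison shows a persistent change, exclude the later data and first try weaker light in a mouse that has had none. Opsin-free animals and time-matched unlit recordings will help you tell whether the opsin, light damage or deterioration is responsible.

If the cortex stays stable but response duration does not change, suppression may be too weak. In that case, increase the power in small steps and repeat the dark comparison after each one.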